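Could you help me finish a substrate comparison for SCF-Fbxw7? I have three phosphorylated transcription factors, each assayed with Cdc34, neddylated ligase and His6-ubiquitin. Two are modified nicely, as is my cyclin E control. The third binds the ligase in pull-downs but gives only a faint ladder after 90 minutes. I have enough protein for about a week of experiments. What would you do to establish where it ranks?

Most people would first add more ligase or incubate longer. I would change the ubiquitin first, because His6 can severely hinder modification of one substrate without affecting its neighbors in the panel. Cyclin E cannot vouch for your third factor.

Set up four time courses: the faint factor and cyclin E, each with His6-tagged or untagged ubiquitin at 75 µM. Keep Cdc34 and all other components constant. Sample at 0, 2, 5, 15, 45 and 90 minutes, and probe with substrate antibodies.

Improvement confined to the faint factor means the original comparison was biased. Similar improvement in both suggests a general tag or stock problem. If neither improves, investigate the E2, folding, phosphorylation and binding under assay conditions.

Spend your remaining protein on all three factors with untagged ubiquitin, including controls without ligase. From the unsaturated, unmodified band U, calculate 1 − U(t)/U(0), and rank the initial ligase-dependent rates. The tag effect rests on limited qualitative evidence, so let those four reactions decide whether it explains your result.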